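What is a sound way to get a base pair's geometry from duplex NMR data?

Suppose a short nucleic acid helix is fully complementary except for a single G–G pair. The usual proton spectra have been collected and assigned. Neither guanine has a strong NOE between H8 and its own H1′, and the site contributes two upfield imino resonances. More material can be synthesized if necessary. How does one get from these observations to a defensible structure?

**Best answer:** Treat the site as an exchanging syn–anti Hoogsteen pair, then lock one orientation with N1-methylguanosine and measure the C8 shifts.

The tempting conclusion is that both bases are anti, since the inverse sixth power of distance makes a syn H1′–H8 NOE about tenfold stronger. However, opposed guanines often exchange roles, and slow to intermediate exchange can smear out that signal. Two upfield iminos prove neither two bonds nor an open pair: both carbonyl-bonded and exposed iminos can appear there, the latter especially at low temperature and pH.

**Sketch the pair.** The anti guanine donates its imino proton to O6 and an amino proton to N7 of its syn partner, whose own imino remains exposed.

**Look for exchange.** Broad aromatic lines, broad NOESY peaks and additional neighboring iminos are the signs. Keep broadened intensities out of the distance list. If the flanks are symmetric, the two iminos belong to states, with each residue contributing to both. Unequal flanks may bias the orientation.

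**Trap it.** Substitute N1-methylguanosine for one mismatched guanine. The methyl blocks the donor role but is tolerated in syn. You can also favor syn with 8-bromoguanosine.

**Measure it.** In an aromatic carbon–proton HSQC, a syn C8 sits about 4 ppm downfield of helical anti values. Its H1′–H8 NOE should be nearly as strong as cytosine H5–H6. In RNA, an unchanged C1′ shift does not rule out syn.

**Validate the analogue.** Methylation should remove the syn imino and leave all others almost in place. Otherwise, the analogue may misrepresent the parent. This control matters because trapping has been demonstrated in few duplexes, near pH 5.4.

**Build both orientations separately.** For RNA, permit trans α and γ torsions with a C3′-endo sugar at the syn residue. Do not borrow the short C1′–C1′ separation of purine–pyrimidine Hoogsteen pairs.

Do not extend this starting model to loops or other mismatches.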